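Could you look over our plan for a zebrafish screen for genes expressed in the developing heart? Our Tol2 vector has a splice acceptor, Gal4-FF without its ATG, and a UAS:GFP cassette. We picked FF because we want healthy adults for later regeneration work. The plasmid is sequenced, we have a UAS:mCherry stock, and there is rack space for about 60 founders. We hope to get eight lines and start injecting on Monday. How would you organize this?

Build a Gal4-VP16 version, also without its ATG, and make it your default. Your activator is made only as a fusion, at the trapped gene's own expression level. Under those conditions, attenuated Gal4-FF probably falls below detection, and 60 founders could give you nothing. Gal4-VP16 is toxic when overexpressed, but overt toxicity has not been evident with these fusions. The evidence comes from a single backbone, so check yours before filling tanks.

1. Inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA, giving four groups.
2. Image them at three days with identical settings. Embryos without transposase should be dark. With transposase, nearly all should have fluorescent cells, and 20–30% should show bright or widespread expression.
3. Compare the activators. If FF is visibly dimmer, drop it. Do not count on extra founders to compensate.
4. Raise the brightest 20–30% from the vector that passes. With Gal4-VP16, allow about seven screened founders per line, so 60 should give roughly nine lines. Only some will label the heart. Revise that rate after your first crosses.
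5. Cross founders directly to your UAS:mCherry fish. True gene traps light up both colors. Green-only offspring indicate enhancer traps, which can be a large share of candidates.
6. Identify each insertion by inverse PCR or 5′ RACE, and confirm an in-frame fusion linked to fluorescence.
7. Incross the lines, inspect their health, and measure wild-type transcript in homozygotes. Anything from almost none to about a third may remain.
8. If a line fades, cross it to the tester again, because its GFP cassette can be silenced while Gal4 remains active.

Expect to miss proteins with signal peptides, including many secreted cardiac signals, whichever activator you use.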